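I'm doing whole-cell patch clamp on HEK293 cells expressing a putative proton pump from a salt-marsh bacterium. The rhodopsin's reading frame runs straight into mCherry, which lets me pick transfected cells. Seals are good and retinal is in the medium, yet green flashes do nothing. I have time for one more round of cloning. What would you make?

The usual move is to swap mCherry for FLAG, but small C-terminal tags can kill photocurrent too. Make two plasmids instead. One should encode the bare rhodopsin, with your marker cotransfected separately. The other also tackles weak surface delivery: start with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, then add rhodopsin, the Kir2.1 Golgi trafficking signal and mCherry. Patch both alongside your original before calling the gene inactive. Recovery with the bare protein implicates the tag. This design has limited support, from oocytes, so your comparison is the test.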